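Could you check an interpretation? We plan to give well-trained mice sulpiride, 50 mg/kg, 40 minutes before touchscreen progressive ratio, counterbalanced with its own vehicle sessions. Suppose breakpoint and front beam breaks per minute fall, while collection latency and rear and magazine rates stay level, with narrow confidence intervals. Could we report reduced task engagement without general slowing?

Baseline drift is the usual objection, but your counterbalanced vehicle sessions cover that.

Any claim that movement is spared depends on which movement was observed. Rehearsed, cued actions can survive dopamine blockade that reduces spontaneous activity, probably because practice makes them resistant. A mouse may therefore collect rewards promptly while wandering less, and be wrongly declared unimpaired.

That mistake requires the trained action to be your only evidence about movement. In your scenario, rear and magazine rates are measured too, and both hold steady. General motor suppression should pull them down along with the front rate, whereas a fall confined to the screen end suggests less engagement with the task.

So the ordinary reading stands, and the design needs no additions. Report the lower breakpoint as consistent with reduced engagement, and show the three zones' rates beside it as your evidence against general slowing.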